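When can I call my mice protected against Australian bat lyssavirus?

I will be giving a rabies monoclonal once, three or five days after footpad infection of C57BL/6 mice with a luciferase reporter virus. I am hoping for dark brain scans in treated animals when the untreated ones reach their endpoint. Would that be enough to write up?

One antibody dose can merely postpone death in some lyssavirus infections, even in immunocompetent mice whose early brain scans are clear. Virus keeps replicating where it was inoculated and can surge in the brain two to three weeks after treatment. Some labs see lasting survival instead, so establish which your regimen gives. Keep weighing and scoring both dosing groups until around day 100, and compare each group's survival then with its survival when the last control died. Hold the manuscript until you have that final count.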